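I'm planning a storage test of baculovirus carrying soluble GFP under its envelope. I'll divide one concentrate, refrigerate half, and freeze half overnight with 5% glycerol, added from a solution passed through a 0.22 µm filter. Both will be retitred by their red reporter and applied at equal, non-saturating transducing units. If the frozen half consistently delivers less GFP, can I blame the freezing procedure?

Best answer: Your cargo is loosely held and your genome is well protected, so processing could remove one while leaving the other. With a filter in only one arm, it's reasonable to ask whether you would be blaming storage for a preparation loss. Filtering concentrated baculovirus can greatly reduce protein delivery with little effect on titre, probably by shearing the envelope.

For that to happen, though, the particles must go through the filter. Only your glycerol solution does. Anything done before the split is common to both halves.

So yes, that result would mean that your freezing procedure, including glycerol addition and thawing, reduces protein delivery relative to refrigeration. Run it as planned, reading GFP at 4–8 hours and the red reporter at 24.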